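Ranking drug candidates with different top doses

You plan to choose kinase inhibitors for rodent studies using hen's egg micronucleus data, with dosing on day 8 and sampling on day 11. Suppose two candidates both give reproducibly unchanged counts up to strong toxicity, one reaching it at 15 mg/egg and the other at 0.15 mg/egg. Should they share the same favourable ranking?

Unequal top doses arise because each series ends where viability falls below 40%. That endpoint demonstrates exposure, yet a series that ends very low can overlook a genotoxin. Benzo[a]pyrene escapes detection on day 8, most likely because too little can be given. Treat about 1 mg/egg as an approximate dividing line, and handle negatives capped below it as follows.

1. Repeat range-finding on day 9, escalating from the day-8 limit. Take the highest dose with at least 40% viability as the new top dose.
2. Treat fresh eggs once on day 9. Dosing across days 8 to 10 can raise the total without making the test more sensitive.
3. Collect blood on day 11 and score it blind against solvent controls.

This schedule allows more benzo[a]pyrene and potassium dichromate to be given and detects both, but the evidence is preliminary and does not cover your drug class. Include benzo[a]pyrene at ten times its day-8 limit, and calibrate locally if it produces only deaths or no response.

Accept the 15 mg/egg negative, and leave the other candidate unranked until its retest is read.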